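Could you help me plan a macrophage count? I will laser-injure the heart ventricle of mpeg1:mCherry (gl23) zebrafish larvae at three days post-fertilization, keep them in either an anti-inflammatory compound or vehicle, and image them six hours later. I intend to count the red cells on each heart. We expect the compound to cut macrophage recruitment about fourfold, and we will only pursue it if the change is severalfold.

Your counts will come from cells that reach the injured ventricle carrying enough mCherry to be seen, so they measure macrophages as long as few other cells there are red. That condition fails at tail wounds, where this reporter also labels some neutrophils. Six hours after a tail cut, those cells make up about one in seven of the cells labeled by mpeg1:mCherry or the neutrophil reporter mpx:GFP. There you would image both reporters and score cells evenly filled with both colors as neutrophils.

You are injuring the heart, however, where only about one labeled cell in fifty carries both colors at six hours. So few cells cannot create or conceal a severalfold change, and your red reporter is enough.

1. Select red-positive larvae and divide siblings at random between compound and vehicle.
2. Injure the same part of each ventricle with the same laser settings. Stagger the injuries so that every larva can be imaged at six hours.
3. Anesthetize and mount the larvae in a consistent orientation. Take stacks through the whole heart, using your usual means of handling heartbeat motion.
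4. Set the detection threshold against nonfluorescent siblings, and keep it and the imaging settings fixed across groups.
5. Outline the same ventricular region in each larva, with the treatment labels hidden.
6. Count red cells slice by slice, separating neighbors that touch and counting each cell only once.
7. Divide the mean count in treated larvae by the mean in controls, and give a confidence interval with the larva as the unit. A fourfold reduction would correspond to a ratio of 0.25.

Go ahead with the single line, and report the red cells on each heart as your macrophage count.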